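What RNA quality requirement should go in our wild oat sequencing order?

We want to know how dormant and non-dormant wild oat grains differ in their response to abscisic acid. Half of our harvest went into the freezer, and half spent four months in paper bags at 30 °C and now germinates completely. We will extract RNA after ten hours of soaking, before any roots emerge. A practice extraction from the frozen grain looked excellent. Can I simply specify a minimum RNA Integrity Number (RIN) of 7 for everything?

Your practice extraction came from the half that never spent four months at 30 °C. Warm, dry afterripening can cost about two RIN units even when every grain germinates, and soaking should not be expected to restore them. If dormant grain scores 8 to 9, your minimum could exclude the entire stored half. That estimate is borrowed from one red rice genotype, so pilot both oat lots before ordering.

Ask the facility to accept values near 6 and to use one tolerant library method throughout. Extract the lots together. A uniform drop in the stored lot, beside intact controls, points to a treatment effect that fresh extractions are unlikely to cure. Falling controls, erratic replicates or scores well below 6 need troubleshooting.

Because RIN would then track dormancy, regressing it out could erase real differences. Add an incubation too cold for germination to obtain another low-RIN group, and compare genes detected, top transcripts and clustering. If the first two hold steady and only warm-soaked stored grain diverges strongly, degradation is an unlikely driver.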